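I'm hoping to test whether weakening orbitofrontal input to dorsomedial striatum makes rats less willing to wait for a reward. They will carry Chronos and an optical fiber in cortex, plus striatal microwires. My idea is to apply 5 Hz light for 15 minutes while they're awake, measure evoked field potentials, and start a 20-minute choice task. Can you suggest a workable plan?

Each field potential arises when light opens the opsin, cortical cells fire, and their synapses drive current in striatum. A change at any stage can shrink it, so a smaller response alone doesn't demonstrate synaptic weakening.

In awake mice, one session of slice-derived 5 Hz or theta-burst leaves this signal near control values, for reasons not yet understood, whereas 60 Hz strongly depresses it. I would therefore pilot two five-minute 60 Hz blocks with a 14-minute gap.

Is that sure to work? No. The effect is established in mice over tens of minutes, and in rats it is only the first thing to try. Results also vary by lab, and low-frequency terminal stimulation does weaken some other pathways in awake mice.

Record 15 ms test pulses at 0.2 Hz for half an hour on either side of induction. Give time-matched control rats test pulses only. Average wires within rats and calculate a confidence interval for the difference in change.

Add rats if it is wide. If the groups clearly match, confirm that responses can change, then vary dose, pattern or site. Start the choice task once depression is clear and lasts long enough to cover it.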